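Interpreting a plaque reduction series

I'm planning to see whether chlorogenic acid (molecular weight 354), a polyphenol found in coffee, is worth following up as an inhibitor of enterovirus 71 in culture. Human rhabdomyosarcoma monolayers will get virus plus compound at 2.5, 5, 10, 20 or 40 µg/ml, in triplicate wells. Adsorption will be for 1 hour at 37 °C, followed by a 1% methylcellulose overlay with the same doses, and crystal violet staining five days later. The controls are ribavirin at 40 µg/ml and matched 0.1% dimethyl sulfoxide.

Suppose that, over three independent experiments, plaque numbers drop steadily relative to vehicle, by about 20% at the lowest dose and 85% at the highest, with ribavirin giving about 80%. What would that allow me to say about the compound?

Your treated and vehicle wells share the same inoculum, overlay and 0.1% DMSO, so solvent effects and plating efficiency should cancel. What may not cancel is the effect of five days of compound on the cells. Your top dose is about 113 µM, and unhealthy cells can support fewer visible plaques. However, outright killing sufficient to explain an 85% reduction should show as thin or missing monolayer in the stain, and the effect already begins at about 7 µM, where substantial toxicity from chlorogenic acid is unlikely. Subtler growth inhibition could contribute at the top of the range, but it is a poor explanation for the whole series if the cell sheets are intact.

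The other difference is chemical. Chlorogenic acid is a catechol and can oxidise in medium, producing peroxide and quinones that the vehicle wells never see. To account for your result, these would have to inactivate much of the inoculum or persistently impair the cells. Enteroviruses are fairly resistant to dilute peroxide, and cells and any pyruvate in the medium remove it, so I would treat this as a question for the mechanistic follow-up.

Provided the monolayers look healthy, you could say that chlorogenic acid reproducibly and dose-dependently inhibits plaque formation by this strain in rhabdomyosarcoma cells, and that it is worth following up. Your endpoints suggest a half-maximal concentration of roughly 8 to 10 µg/ml, or about 25 µM, though you should fit the full series. Ribavirin confirms that the assay detects inhibition, but similar effects at one dose do not establish equal potency. Because the compound is present throughout, you cannot yet say whether it acts on the particle, entry, replication or spread. I would next measure five-day viability in uninfected cells to obtain a selectivity index, then run a time-of-addition experiment.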